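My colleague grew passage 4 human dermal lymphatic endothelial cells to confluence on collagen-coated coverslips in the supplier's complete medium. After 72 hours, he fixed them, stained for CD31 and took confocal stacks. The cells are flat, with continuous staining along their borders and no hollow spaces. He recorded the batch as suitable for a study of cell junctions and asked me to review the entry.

A hurried verdict would fail this batch for lacking lumens and send it back for a different medium. That would mistake normal growth for failed tube formation.

Missing lumens are a concern when these cells are dispersed inside a serum-free gel with only IL-3, SCF, SDF-1α, FGF-2 and insulin. There they mostly make cords that appear to unravel, and including forskolin, IBMX, SB239063 and tubacin from the beginning lets hollow networks develop. His cells were grown on coated glass, where a flat sheet is the expected form. There is nothing for the drugs to rescue, and raising cyclic AMP would itself alter the junctions he wants to study.

The routine review is therefore enough. I would inspect fields from the center and edges of each coverslip for gaps, compare the staining with a control lacking primary antibody, and check that the batch record includes a lymphatic marker such as PROX1 and a mycoplasma test. With those in order, his entry stands, and he should proceed in the same medium.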